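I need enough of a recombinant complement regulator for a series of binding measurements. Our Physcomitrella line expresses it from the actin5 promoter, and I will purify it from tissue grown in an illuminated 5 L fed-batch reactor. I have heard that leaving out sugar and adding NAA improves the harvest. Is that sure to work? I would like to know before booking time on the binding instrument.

Yes, both measures work in actin5 moss, though the size of your own gain needs measuring. There is an actin5 line in which lit flasks given 1% glucose or sucrose yield only a small fraction of the usual measurable product after two to three weeks. Whether that carries over to your line and reactor is unknown, but plan as though it does. NAA helps more than one actin5 line, and in fed-batch a doubling of total product is a reasonable expectation.

1. Grow the inoculum and the reactor culture in the light in Knop ME, with no sugar in the medium or feed.
2. Add NAA to 10 µM on day 3. Delaying until day 5 or 7 forfeits most of the benefit.
3. Run an untreated culture for comparison. Judge by total product, since NAA cuts peak biomass by around two fifths and can speed browning.
4. Follow tissue extracts by ELISA and harvest at the maximum, expected around days 7 to 9.

Purify the richer harvest, and book the instrument once that preparation covers your concentration series.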